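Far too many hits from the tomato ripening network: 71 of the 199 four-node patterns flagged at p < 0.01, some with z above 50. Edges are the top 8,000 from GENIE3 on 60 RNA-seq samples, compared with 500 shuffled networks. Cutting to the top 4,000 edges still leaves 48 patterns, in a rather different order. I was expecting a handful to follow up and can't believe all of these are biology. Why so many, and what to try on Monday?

Most of those hits probably come from GENIE3 itself. Co-expressed regulators get assigned the same targets, and indirect associations close triangles, creating clusters that shuffling destroys. Ripening makes this worse because so many genes follow one trend. The patterns also overlap, so one dense module can light up dozens. Chance alone would give only about two hits if the p-values are accurate, and the changing order suggests that the cutoff may matter too.

On Monday, first check that the shuffles preserve in-degree, out-degree and mutual edges. Successive shuffles can stay similar and inflate z-scores, so run the 8,000-edge network with four seeds, and increase the switches if the hits or their order change much. Then list the genes behind the top patterns, remove the dominant module or collapse near-identical regulators, and recount. If most hits vanish, they were largely one finding.

The better test is to put null data through the whole pipeline. Simulate 20 to 50 expression matrices that retain the leading few principal components, with residuals permuted independently for each gene. Run GENIE3, keep 8,000 edges and score as before. Permuting the raw values would lose the ripening trend and make the control too easy. Shortlist patterns that stand out from these runs at 2,000, 4,000 and 8,000 edges.

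If none do, switch to three-node circuits with independent support, such as RIN ChIP-seq or expression changes in ripening mutants. GENIE3's directions are uncertain, so you would want that evidence before any bench work anyway.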